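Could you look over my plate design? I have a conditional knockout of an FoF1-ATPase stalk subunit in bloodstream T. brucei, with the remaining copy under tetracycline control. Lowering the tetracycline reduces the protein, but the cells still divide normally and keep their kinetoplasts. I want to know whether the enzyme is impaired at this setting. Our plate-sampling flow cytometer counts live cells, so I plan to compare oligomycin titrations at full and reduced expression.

Keep the cytometer, but make carboxyatractyloside your main titration. It inhibits the ADP/ATP carrier that feeds the ATPase. Cells short of the enzyme can become tens of times more sensitive to it, whereas their oligomycin sensitivity may merely double. Precise counting will not enlarge that small difference.

This advantage rests on limited RNAi evidence, so run both compounds initially and compare each shift with replicate scatter. Ignore absolute potency. Intact cells may need millimolar carboxyatractyloside, so check its price and solubility.

Hold the cultures at reduced tetracycline until immunoblots show that the protein has settled, and confirm continued growth. Put both expression states on one plate, with nine or ten threefold dilutions, and normalize each to its own untreated counts. Divide the full-expression EC50 by the reduced-expression EC50. If the full-expression cells never reach half inhibition, report a lower bound. Parental cells at both tetracycline concentrations supply the log-ratio variation for your cutoff.

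Follow a positive result with native gels for FoF1, a carrier immunoblot and safranin O measurements in permeabilized cells.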